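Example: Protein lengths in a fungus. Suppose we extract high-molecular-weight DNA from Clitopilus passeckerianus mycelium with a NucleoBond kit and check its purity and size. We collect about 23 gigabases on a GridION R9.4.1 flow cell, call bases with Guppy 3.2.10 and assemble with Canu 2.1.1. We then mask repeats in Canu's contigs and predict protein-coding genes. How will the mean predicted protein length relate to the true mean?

Predicted protein length depends on unbroken reading frames, so the key quantity is the rate of insertions and deletions in the contigs. For a genome of some tens of megabases, 23 gigabases gives several hundredfold coverage, which removes random read errors well. However, R9.4.1 reads called with Guppy 3.2.10 also contain systematic errors, especially miscounted homopolymers and miscalls around methylated bases. Many reads share the same mistake, so Canu's consensus retains it. No polishing step comes between assembly and gene prediction here, and checking DNA purity and size does not address this problem.

As a rough estimate, an unpolished assembly of this kind is 99 to 99.8% accurate, with indels making up much of the remainder. A typical fungal protein of 400 to 450 residues needs about 1,300 coding bases. For the effect to be negligible, indels would need to be rarer than about one per 20 kilobases. Even at an optimistic one per 2 kilobases of coding sequence, about half of typical genes would carry one, and long genes would be hit more often.

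Substitutions usually leave length unchanged, but a one- or two-base indel shifts the frame and usually brings a premature stop. The predictor then truncates the gene, splits it into shorter models or invents an intron to bypass the damage. That last response rescues some of the length, and occasional gene fusions or missed short genes push the mean upwards, but these are unlikely to offset such widespread fragmentation.

The mean predicted protein length will therefore be shorter than the true mean, plausibly by tens of percent, although the exact deficit needs measuring. The contigs should be polished before annotation, ideally with Medaka followed by Illumina reads in Pilon. Longer proteins, fewer fragmented BUSCO genes and more full-length alignments to related fungal proteins would confirm the repair.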